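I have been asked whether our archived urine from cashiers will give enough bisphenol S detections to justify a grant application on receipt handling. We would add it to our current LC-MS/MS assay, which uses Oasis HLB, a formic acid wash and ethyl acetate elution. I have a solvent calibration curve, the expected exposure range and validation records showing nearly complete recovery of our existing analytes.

Ethyl acetate has to release an acidic phenol from HLB here, and that pairing can lose most of the bisphenol S while everything else looks fine. Borrowing our usual recovery could make my detection limit roughly tenfold too optimistic. Evidence is thin, so I will compare HLB with Bond Elut Plexa, spiking labeled bisphenol S into pooled urine before and after extraction, in triplicate. Recovery is 100 × before area / after area. I will include the whole panel, since Plexa can lose polar neutrals, and forecast detections only after measuring recovery and suppression.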